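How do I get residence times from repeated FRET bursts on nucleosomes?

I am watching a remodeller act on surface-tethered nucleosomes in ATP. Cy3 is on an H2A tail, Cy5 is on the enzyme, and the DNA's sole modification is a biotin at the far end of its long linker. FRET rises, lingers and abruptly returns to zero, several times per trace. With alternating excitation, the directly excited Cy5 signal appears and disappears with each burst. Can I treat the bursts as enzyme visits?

Your DNA carries no dye, so sliding cannot pull a fluorophore into the wrapped core. You can treat these bursts as visits.

Repeated rises and resets deserve suspicion when an internal dye sits on entry-side DNA. It may impede remodelling and cause slipping back, and enzyme binding can raise that signal even without ATP. The evidence for obstruction is slim and not consistent across labs, so readers with such a construct should check it against unlabelled nucleosomes on a sliding gel and record an ATP-free control. In your design, binding is the very thing being measured, and direct excitation confirms that an acceptor arrives with each burst.

Go ahead with ordinary dwell analysis. Select spots with a single donor, time each burst, and fit the survival curve, treating events cut off by the end of the recording as censored. For a single exponential, S(t) = exp(−kt). Subtract the Cy5 bleaching rate under the same illumination from k to get the dissociation rate, and take its reciprocal as the mean residence time.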